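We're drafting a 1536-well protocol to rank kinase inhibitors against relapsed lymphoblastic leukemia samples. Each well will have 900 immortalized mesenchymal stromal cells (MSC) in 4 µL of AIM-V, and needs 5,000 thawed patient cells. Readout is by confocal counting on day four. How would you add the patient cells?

Take care whenever new cells join an attached layer that must later be photographed. The meeting can disrupt the layer, and piled-up cells cannot be counted individually. Primary leukemia cells in fresh AIM-V sometimes make MSC detach, for no known reason, which would lower your stromal counts and scramble the inhibitor ranking.

Use AIM-V that MSC have already lived in. This makes detachment less likely and doesn't appear to change drug responses. Start separate dishes about six days ahead. Three days before thawing, at roughly 70% confluence, rinse with PBS and change to AIM-V. Collect and spin it on the day, and suspend the patient cells straight away at 2.5 million per mL in the neat supernatant. Gently add 2 µL to the existing 4 µL. Check for holes before dosing at 24 hours and again at readout, and rerun strongly detached screens.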